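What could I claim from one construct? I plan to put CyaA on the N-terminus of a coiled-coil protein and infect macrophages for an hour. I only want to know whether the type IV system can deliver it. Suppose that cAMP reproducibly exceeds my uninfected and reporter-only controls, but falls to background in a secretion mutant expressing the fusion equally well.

Best answer: You'd be judging a protein by one tagged form, and bulky additions can interfere with a molecule's contacts. With CyaA, some substrates travel efficiently only when it is on the C-terminus, despite the usual signal there, and relatives can prefer opposite ends. That is why candidates are screened both ways, and why a lone negative is inconclusive however good the expression.

For such interference to mislead you, though, it has to hide delivery, and in your scenario delivery is visible. The reporter might well be reducing it, but an even stronger signal would give the same answer to your yes-or-no question.

Report that the result supports secretion-dependent delivery, state the orientation and sampling time, and show the controls. You don't need a second construct.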